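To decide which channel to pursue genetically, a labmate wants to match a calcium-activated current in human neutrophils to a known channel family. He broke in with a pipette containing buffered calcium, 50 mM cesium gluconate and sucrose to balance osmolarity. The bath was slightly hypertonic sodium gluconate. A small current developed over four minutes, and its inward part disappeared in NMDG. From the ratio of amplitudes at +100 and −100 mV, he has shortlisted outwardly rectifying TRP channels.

The shortlist should wait, because some of the rectification may belong to an anion channel. Dialysis turns on LRRC8A-dependent current in neutrophils whether or not they swell, and gluconate entering through it registers as outward current. His dilute pipette solution can magnify that current about fourfold. The NMDG result identifies only the inward charge carrier, leaving the numerator of his ratio unexplained.

He should measure the curve again as follows.

1. Most importantly, add 100 µM NPPB to every bath. DCPIB at 10–20 µM is another option. Tamoxifen is unsuitable because it acts slowly and then makes cells leaky.
2. Retain gluconate on both sides, but replace the sucrose with salt until ionic strength is near 150 mM. Calculate it as ½Σcz² over all ionic concentrations and charges.
3. Include 100 µM free Zn²⁺ against proton current, increasing total zinc and calcium to cover binding by gluconate.
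4. Test whether the blocker alters his cation current, preferably in amphotericin perforated patch if he can raise calcium another way. That configuration essentially lacks the anion current, but cannot deliver his calcium buffer and may activate the NADPH oxidase.
5. Follow pilot cells from rupture to the last time point. A growing outward component that activates instantly, has no tails and sags above about +90 mV is suspect. Lack of sag does not clear it.
6. Switch the bath from gluconate to chloride, matching free divalents and correcting junction potentials. If outward current increases, the block is incomplete.

Support for needing NPPB in gluconate is qualitative, so these pilots must establish how much contamination his solutions allow. Once it is small beside the signal, he can recalculate the ratio. If the curve straightens, he will need a different list of candidate genes.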